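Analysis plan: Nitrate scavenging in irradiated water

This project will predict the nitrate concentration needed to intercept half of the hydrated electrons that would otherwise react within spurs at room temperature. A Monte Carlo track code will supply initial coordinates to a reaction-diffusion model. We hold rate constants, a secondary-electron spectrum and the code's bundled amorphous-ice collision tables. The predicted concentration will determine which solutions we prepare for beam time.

Priority. Initial separations govern how quickly spur reactions compete with scavenging, so we will replace the elastic tables first. Ice values turn electrons too slowly for liquid water and can exaggerate distances severalfold, particularly below 20 eV. We will not fit a multiplier, since agreement at one energy would leave errors at others.

Transport. We will adopt mean free paths derived from liquid-microjet photoelectron data and ab initio calculations, converted by σ_el = 1/(nλ_el) with n = 33.4 nm⁻³. Polar angles will come from inverting the cumulative distribution of (dσ/dΩ)sin θ in the matching dataset, and azimuths will be uniform. We will require σ_el(1 − ⟨cos θ⟩) to reproduce the liquid momentum-transfer cross section. If angular tables are unavailable, that cross section will be used with isotropic deflection.

Extrapolation. Ice vibrational losses will stay. Below the tabulated range, elastic values will rise toward zero energy, while vibrational values will peak near 1 eV and decline. Both choices will be varied.

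Acceptance. Laboratories have not all reached the same result, so our implementation must pass these checks before chemistry begins.

1. Distances below 2.5 eV must be consistent with photoinjection data.
2. Root-mean-square separations at 8–14 eV must approach the radiolysis value of 7–8 nm. We will repeat this comparison with our full spectrum, multiplying any Gaussian spur width by √3.
3. Ranges above a few hundred eV must roughly agree with continuous-slowing-down values.

Capture. Excess distance at 5–15 eV will prompt a test of transient anion capture before any elastic adjustment. Tracks will end locally, starting from gas-phase dissociative attachment divided by about seven, plus autodetachment. That setting was fitted to these benchmarks, so agreement will not prove the mechanism.

Reporting. We will sweep nitrate concentration and report where spur losses halve, with and without capture and across extrapolations, noting that classical transport is doubtful below 0.1–0.2 eV.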